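Does an intact binding site guarantee detection? In droplet sequencing of single edited cells, long deletions can be undercounted although both primers still match, possibly because shortened products yield too few reads. Comparison with bulk sequencing exposes the deficit. In general, uneven recovery shows up when a mixture is measured by a second route.

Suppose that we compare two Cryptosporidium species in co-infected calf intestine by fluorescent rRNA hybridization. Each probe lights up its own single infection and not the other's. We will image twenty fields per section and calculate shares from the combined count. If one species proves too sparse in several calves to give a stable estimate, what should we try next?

Here the matching probe corresponds to the matching primers, and the sparse species may be the overlooked deletion. If so, imaging more fields would only sharpen an underestimate. Species probes for avian Plasmodium can miss parasites in co-infections despite passing both controls. Whether these do so needs checking.

Supply the second route with a genus-wide probe on an adjacent section. Include every calf, even those with satisfactory counts, since losses may be sporadic. If the species densities sum to the genus density within repeat-section variation, the scarcity is credible and more fields will help. If instead they were 32 and 4 against 80, report 40% and 5%, with 55% unassigned, and consider probes against another rRNA region.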